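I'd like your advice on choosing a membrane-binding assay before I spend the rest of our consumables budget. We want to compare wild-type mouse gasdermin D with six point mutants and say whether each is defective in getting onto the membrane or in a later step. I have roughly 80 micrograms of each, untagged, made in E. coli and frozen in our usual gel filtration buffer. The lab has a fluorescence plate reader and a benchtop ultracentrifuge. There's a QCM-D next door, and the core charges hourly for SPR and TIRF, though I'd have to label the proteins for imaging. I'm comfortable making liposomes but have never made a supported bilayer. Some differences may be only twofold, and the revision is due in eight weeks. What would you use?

I'd use liposome co-sedimentation for binding, paired with dye leakage on the plate reader. Both work with untagged protein and your existing skills.

Make 100 nm liposomes from 80% POPC and 20% cardiolipin, plus POPC-only controls. Start with 1 µM gasdermin and 0.5 mM lipid in 40 µl, about 2 µg of protein per tube. Cleave with caspase-1 or caspase-11 with the liposomes present, since the free N-terminal fragment aggregates. After 30 to 60 minutes at 37°C, spin at 100,000 g for 30 minutes and quantify supernatant and pellet by SDS-PAGE. Confirm equal cleavage and include a lipid-free control. If protein pellets without lipid, switch to flotation.

Saturation hides twofold differences, so pilot with wild type, then run four lipid concentrations in three independent experiments, using about 25 µg per variant.

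For leakage, load liposomes with 50 mM carboxyfluorescein, match the osmolarity outside, and titrate 10 to 500 nM protein, normalizing to Triton. Normal binding with poor leakage indicates a later defect. Reduced binding is more ambiguous because oligomerization helps retain protein, so include a known oligomerization mutant if possible.

Match any reductant from your gel filtration buffer and caspase across samples, since 1 mM DTT or TCEP can suppress membrane association at low nanomolar gasdermin. This varies between labs and may not apply at your concentrations, so check wild type with and without it in the pilot.

QCM-D is worthwhile if reviewers want kinetics, and TIRF if they want oligomer sizes, but neither is where I'd start with eight weeks.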